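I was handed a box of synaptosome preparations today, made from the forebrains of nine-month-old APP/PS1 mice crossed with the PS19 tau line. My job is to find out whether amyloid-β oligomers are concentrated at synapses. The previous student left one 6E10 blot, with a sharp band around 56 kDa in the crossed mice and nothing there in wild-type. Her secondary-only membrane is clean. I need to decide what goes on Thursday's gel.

What else do these mice have that wild-type lacks? They have human tau. PS19 brain, with no human APP, can give a 6E10 band around 55 kDa, perhaps because the antibody binds tau. Her secondary-only membrane would miss that. The evidence is thin and may not extend to synaptosomes, so I'll prepare some identically from age-matched PS19-only mice and load them alongside. I'll also blot for human tau, since a blank control only reassures me if it has at least as much. If that lane shows the band, I can't count mine as amyloid-β until I've identified it.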